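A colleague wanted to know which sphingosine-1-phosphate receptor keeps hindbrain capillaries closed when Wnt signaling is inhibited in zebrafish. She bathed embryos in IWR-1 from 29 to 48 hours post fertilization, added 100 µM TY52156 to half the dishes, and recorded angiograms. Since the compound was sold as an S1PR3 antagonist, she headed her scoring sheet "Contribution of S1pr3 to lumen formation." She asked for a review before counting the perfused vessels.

Assign the drug's target by testing which zebrafish receptor's overexpression phenotype it rescues. Inject s1pr1, s1pr2, s1pr3a and s1pr5a mRNAs separately, apply drug or vehicle from 5.5 to 24 hours, and compare the affected fractions. The supplier's label describes mammals, and at her dose TY52156 appears selective for zebrafish S1pr1, so her heading probably names the wrong receptor. Swapping bottles will not settle it: at 50 µM, VPC23019 seems to block all four, and JTE013 leaves S1pr2 overexpression unrescued. Because this evidence is indirect, she should also knock out s1pr1.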